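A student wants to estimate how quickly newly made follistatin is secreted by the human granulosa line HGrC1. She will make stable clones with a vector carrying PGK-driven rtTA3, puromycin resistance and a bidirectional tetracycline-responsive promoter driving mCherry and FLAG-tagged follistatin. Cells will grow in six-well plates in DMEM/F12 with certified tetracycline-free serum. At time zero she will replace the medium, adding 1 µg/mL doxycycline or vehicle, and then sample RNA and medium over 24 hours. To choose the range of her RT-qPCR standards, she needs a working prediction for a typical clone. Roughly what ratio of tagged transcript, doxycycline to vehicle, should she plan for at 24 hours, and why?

My starting expectation for rtTA3 and a tight promoter would be induction of a hundredfold or so. Doxycycline at 1 µg/mL is essentially saturating, enough survives a day in medium, and a transcript with a half-life of a few hours will be near its plateau by 24 hours. The ratio therefore depends mostly on how quiet the promoter is in vehicle.

Certified serum removes stray tetracycline as a source of background. Endogenous follistatin will not count if the assay spans the tag junction, and the medium change affects both arms. Integration-site leak could reduce induction to tens of fold, but would not usually abolish it.

The host itself could matter much more. HGrC1 is an engineered line, immortalized with hTERT and cell-cycle regulators including cyclin D1 and mutant CDK4. As I understand its construction, it uses a Tet-Off transactivator, tTA, to drive some of those genes. That protein binds the same operators as her new promoter and is active precisely when doxycycline is absent. A few added promoter copies are unlikely to exhaust it.

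In vehicle, then, resident tTA would already be driving tagged follistatin and mCherry. Doxycycline would release tTA while recruiting rtTA3, exchanging one strong activator for another. If each raises transcription about a hundredfold above basal, the ratio is near one, shifted a few fold by their relative abundance. Reduced expression of the immortalizing genes might slow growth, but would hardly restore a hundredfold difference within a day. Time zero would also fail to mark the start of synthesis.

She should plan for a ratio of about 1, roughly 0.3 to 3, with standards covering abundant transcript in both arms. The risk is that resident Tet-Off activity keeps the construct on without doxycycline; I think this likely, though unconfirmed in her cells. She should check untreated clones for mCherry before the time course.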